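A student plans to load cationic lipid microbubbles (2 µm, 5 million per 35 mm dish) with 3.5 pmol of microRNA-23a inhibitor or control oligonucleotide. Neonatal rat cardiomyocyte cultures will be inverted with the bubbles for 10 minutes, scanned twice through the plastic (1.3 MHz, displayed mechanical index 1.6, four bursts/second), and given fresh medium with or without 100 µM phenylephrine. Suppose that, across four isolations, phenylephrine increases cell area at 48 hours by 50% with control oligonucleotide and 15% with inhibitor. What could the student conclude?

Cationic microbubbles bind negatively charged oligonucleotides, and inverting the dish floats them against the cells. Ultrasound at this setting collapses the bubbles, briefly opening nearby membranes so that the cargo can enter. The inhibitor then binds microRNA-23a and relieves repression of its targets. Phenylephrine, an α1-adrenergic agonist, makes neonatal cardiomyocytes enlarge.

Bubble collapse can also injure cells, so could the treatment itself explain the weaker growth? It would have to affect the inhibitor dishes selectively, yet the control dishes receive the same bubbles, oligonucleotide dose and ultrasound, and they still enlarge by 50%. Each response is also measured against its own unstimulated cultures. Delivery damage is therefore an unlikely explanation.

Provided the difference is consistent across the four isolations, the student can conclude that the inhibitor, delivered this way, blunts phenylephrine-induced hypertrophy. The increase in area falls from 50% to 15%, a reduction of about 70%. This supports a role for microRNA-23a in promoting the hypertrophic response in these cultures.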